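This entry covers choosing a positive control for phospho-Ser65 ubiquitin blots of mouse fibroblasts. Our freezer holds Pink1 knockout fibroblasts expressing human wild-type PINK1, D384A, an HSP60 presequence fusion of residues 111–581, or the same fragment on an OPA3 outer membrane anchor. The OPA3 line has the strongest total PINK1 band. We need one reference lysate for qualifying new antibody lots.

Choosing the strongest PINK1 band could make you reject a good antibody, because anchored PINK1 can accumulate without detectable ubiquitin or Parkin phosphorylation, even after depolarization.

1. Make the reference from depolarized wild-type cells. Activation seems to depend on arrival through the TOM complex, which the anchor skips. Reports that anchored fusions recruit Parkin do not predict a blot signal.
2. Keep the HSP60 fusion as a backup, after verifying that it retains Ile111 onward. Its predicted N-terminal helix must remain whole to pack against the C-terminal extension.
3. Treat all four lines with vehicle or 10 µM CCCP for three hours. D384A defines background, and OPA1 cleavage confirms depolarization.
4. Probe mitochondrial PINK1, phospho-Ser228 and phospho-ubiquitin separately with trusted antibodies, since amount and activity can diverge. Normalize to a mitochondrial loading control, then to treated wild type.
5. Inspect the anchored lanes yourself. The expectation rests on one anchor in one cell background, and findings elsewhere are mixed. If they are positive, titrate expression and compare phosphorylation with Parkin recruitment.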